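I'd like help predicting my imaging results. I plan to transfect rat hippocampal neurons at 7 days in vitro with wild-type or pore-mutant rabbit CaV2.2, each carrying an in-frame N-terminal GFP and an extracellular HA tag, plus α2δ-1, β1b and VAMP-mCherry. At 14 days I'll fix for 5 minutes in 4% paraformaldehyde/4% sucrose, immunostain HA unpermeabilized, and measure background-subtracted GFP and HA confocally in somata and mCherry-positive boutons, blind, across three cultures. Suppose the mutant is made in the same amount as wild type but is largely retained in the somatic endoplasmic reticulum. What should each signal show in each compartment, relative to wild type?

The two tags report different pools. GFP faces the cytosol and marks channel wherever it sits, whereas HA faces the ER lumen during synthesis and becomes accessible to antibody only at the surface. The co-expressed α2δ-1 and β1b promote wild-type trafficking, giving a useful baseline, and VAMP-mCherry identifies boutons independently of channel delivery.

Cleavage of GFP would matter because the free protein could diffuse into axons and make a retained mutant appear to reach boutons. However, a substantial fraction would have to be released to erase the difference. In-frame cytosolic fusions generally stay attached, this one is not exposed to secretory proteases, and proteasomal disposal usually destroys GFP along with its partner. Nothing here suggests appreciable cleavage, which would tend to reveal itself as diffuse nuclear fluorescence.

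Fixation also does more than immobilise protein, since paraformaldehyde can make some membranes leaky. To stain retained HA, though, antibody must cross both the plasma membrane and the ER membrane. Five minutes of fixation with sucrose for osmotic support, followed by detergent-free staining, should allow little of that. Any modest loss of GFP brightness or HA reactivity should affect both constructs alike.

Somatic GFP should therefore be similar to wild type or somewhat higher, with a reticular pattern that spares the nucleus. A large rise is not required, because much overexpressed wild-type channel is also intracellular and retained mutant may be degraded. Somatic HA should be strongly reduced, as should the somatic HA/GFP ratio. In boutons, both GFP and HA should be strongly reduced, possibly to near background, because little channel enters the axon. The bouton HA/GFP ratio need not fall, since any channel that escapes may insert normally, and it will be unreliable when both signals are faint.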